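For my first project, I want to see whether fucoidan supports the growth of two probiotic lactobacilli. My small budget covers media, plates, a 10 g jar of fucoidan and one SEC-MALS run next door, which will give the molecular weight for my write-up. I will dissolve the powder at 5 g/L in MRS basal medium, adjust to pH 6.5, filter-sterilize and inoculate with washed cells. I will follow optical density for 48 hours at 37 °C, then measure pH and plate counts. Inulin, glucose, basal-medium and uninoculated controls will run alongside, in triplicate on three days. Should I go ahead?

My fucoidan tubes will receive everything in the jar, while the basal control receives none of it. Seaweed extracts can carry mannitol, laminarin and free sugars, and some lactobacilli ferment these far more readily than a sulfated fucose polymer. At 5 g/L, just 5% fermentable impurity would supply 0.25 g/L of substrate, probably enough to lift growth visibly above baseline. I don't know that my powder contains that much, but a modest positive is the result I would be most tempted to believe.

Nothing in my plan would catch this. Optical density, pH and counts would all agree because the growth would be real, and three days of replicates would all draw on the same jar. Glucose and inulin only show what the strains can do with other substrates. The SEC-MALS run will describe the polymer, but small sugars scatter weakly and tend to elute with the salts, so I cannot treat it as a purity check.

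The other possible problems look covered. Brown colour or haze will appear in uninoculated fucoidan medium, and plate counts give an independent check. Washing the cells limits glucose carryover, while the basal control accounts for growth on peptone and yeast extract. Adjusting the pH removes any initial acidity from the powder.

That leaves the contents of the jar. Dialysis would remove small sugars, but on what grounds would I call whatever remained fucoidan? Any large glucan would stay in the bag as well, and cleaning cannot supply a polymer that was never there. A molecular weight would not name it either. The powder may be perfectly good, but I need a chemical test to know which substance I am studying.

My first step will be to ask a chemistry lab for an infrared spectrum of the powder as received, since a sulfated polysaccharide should show a clear sulfate band. Then I will get its fucose, glucose and mannitol contents per gram, from measurements on this lot by the supplier or an outside service. That takes priority over SEC-MALS in my budget. I will start the growth experiment once the material proves rich in fucose and sulfate, and report any fermentable sugars beside the results. A jar that fails goes back to the supplier.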